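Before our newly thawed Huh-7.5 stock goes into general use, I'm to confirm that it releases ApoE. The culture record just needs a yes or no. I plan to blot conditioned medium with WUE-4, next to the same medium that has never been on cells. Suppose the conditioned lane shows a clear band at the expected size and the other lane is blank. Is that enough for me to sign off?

Sialic acid on Huh-7.5 ApoE weakens its WUE-4 blot signal without abolishing it. That matters when I compare amounts between samples whose sialylation may differ, and for that job I'd digest them all with neuraminidase, with mock digests beside them.

Here I'm claiming no amount, only presence. Under-detection could make a real band fainter, but it can't undo a clear band that is missing from unconditioned medium. Digestion wouldn't change my answer. I'll run the ordinary blot and, given that result, record that the culture releases ApoE.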